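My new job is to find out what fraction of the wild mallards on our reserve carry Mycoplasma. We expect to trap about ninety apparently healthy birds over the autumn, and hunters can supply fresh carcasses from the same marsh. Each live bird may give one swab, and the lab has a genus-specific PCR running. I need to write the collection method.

With a single swab, I have to bet on where the organism lives before I've found it. Bacteria of one genus can settle in different organs in different hosts, and a test that recognises all of them still sees only what was collected. A bad bet makes common carriage look scarce.

Habit from chickens would send me to the throat. Yet in wild geese with no sign of illness, mycoplasmas turn up mainly in the cloaca, and the throat misses most carriers. Mallards are waterfowl too, so throat swabs might give me too low a figure. I can't assume that ducks follow geese, but the carcasses let me check.

I'll swab both sites in each fresh carcass before trapping starts. For the cloaca, I'll go 1–2 cm into the vent with a sterile synthetic swab and rotate against the wall. Swabs will go separately into preservative, be frozen at −20 °C that day, and be tested with an internal amplification control. If birds positive only in the cloaca predominate, as they do among geese, the live mallards get cloacal swabs.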